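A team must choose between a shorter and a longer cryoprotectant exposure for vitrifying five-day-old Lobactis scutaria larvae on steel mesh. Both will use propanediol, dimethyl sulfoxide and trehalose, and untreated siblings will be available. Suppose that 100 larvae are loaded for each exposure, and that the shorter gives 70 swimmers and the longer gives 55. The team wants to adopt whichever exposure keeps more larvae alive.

Question 1. Do these counts identify the better exposure?

No. Larvae vitrified this way yield normal-looking swimmers with roughly a third to a half of the usual volume, probably because they crack into pieces that still swim. The higher count could reflect more splitting. Totals below 100 do not exclude this, since deaths can mask it.

Question 2. What should be measured and reported?

Count normally shaped, directional swimmers 24 hours after warming. Photograph them and same-age untreated siblings with a stage micrometer in shallow wells with a flat meniscus. Fit ellipses, halve the major and minor axes to obtain b and c, and calculate V = (4/3)πb²c. Compare histograms and medians. Report 0.70 and 0.55 swimmers recovered per larva loaded, each with its relative volume.

Question 3. How should the team choose?

Volume ratios cannot convert swimmers into survivors. Since the choice concerns individuals, vitrify larvae singly at each exposure and recover them in separate wells. Multiple swimmers in one well demonstrate splitting. Favor the exposure in which more of the loaded larvae leave at least one swimmer.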